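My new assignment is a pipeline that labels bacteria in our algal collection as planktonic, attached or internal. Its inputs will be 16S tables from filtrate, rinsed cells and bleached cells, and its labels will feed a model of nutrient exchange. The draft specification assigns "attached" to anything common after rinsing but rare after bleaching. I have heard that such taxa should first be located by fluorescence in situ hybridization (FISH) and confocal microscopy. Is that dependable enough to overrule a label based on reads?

Without imaging, the draft rule would mislabel a real endosymbiont. The chlamydial symbiont of Cladocopium lives inside the cells and on their walls, but bleach takes it from a large share of reads to a few percent or less. Its share stays low across the growth cycle, day and night, so sampling at another time would not rescue it. I can't predict how many taxa in our collection will act like this. Attached bacteria also decline, so reversing the rule would be wrong too.

FISH with confocal imaging is a workable way to demonstrate internal residence, and transmission electron microscopy can confirm it. Clear internal signal is enough to overrule the reads. Finding signal only on walls supports a narrower statement, about the cells that were inspected.

The pipeline will therefore work in this order.

1. It will compare rinsed cells with filtrate for evidence that each taxon associates with the algae.
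2. It will output rinsed and bleached shares in separate columns. There will be no "fraction internal" calculated from them, since dividing shares of different totals does not give one.
3. It will give abundant, bleach-depleted taxa a fourth label, "closely associated, location unresolved," covering both internal and tightly attached bacteria.
4. It will queue those taxa for imaging. We will hybridize rinsed, unbleached cells with a taxon-specific probe, run an antisense control, and tally internal and wall-bound signals in orthogonal views of stacks from a few dozen positive cells.
5. It will change the label to "at least partly internal" for clear interior signal, or "attached in cells examined" for signal limited to the wall. A taxon will be allowed to occupy both places.

I will add the fourth label to the specification now, and require an imaging record before any of these taxa enters the nutrient model with a location.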